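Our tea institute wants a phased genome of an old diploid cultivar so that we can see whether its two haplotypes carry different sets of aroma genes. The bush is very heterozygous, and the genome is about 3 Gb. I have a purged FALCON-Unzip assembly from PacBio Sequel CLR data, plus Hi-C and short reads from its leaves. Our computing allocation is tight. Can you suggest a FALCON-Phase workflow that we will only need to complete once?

Most people accept the default placements and compare the two pseudohaplotypes, which can hide real differences. Unaligned haplotig ends are removed during mincing, taking any aroma genes in them, and pseudohaplotypes repeat the primary wherever its counterpart is missing. With extensive structural variation, the discarded share could reach several percent.

You can catch this before paying for Hi-C mapping. Save a Merqury baseline, run as far as mincing, and see how many input bases are gone beyond those in unplaced haplotigs. This test matters because losses vary and the remedy has been tried very little. If few are gone, carry on.

Otherwise, rewrite the placement output so that each placed haplotig runs from position zero through its full length, anchored on the primary by the same alignment. Remince, confirm that the total has recovered, and only then map and phase.

Afterwards, assess both phases jointly in Merqury, where the missing heterozygous peak should be almost unchanged. Reserve pseudohaplotypes for scaffolding and annotation, and compare aroma genes using unzip-style haplotigs aligned to the phased primaries. Keeping an end does not prove its placement, so support each reported absence with depth and reads bridging the breakpoints.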